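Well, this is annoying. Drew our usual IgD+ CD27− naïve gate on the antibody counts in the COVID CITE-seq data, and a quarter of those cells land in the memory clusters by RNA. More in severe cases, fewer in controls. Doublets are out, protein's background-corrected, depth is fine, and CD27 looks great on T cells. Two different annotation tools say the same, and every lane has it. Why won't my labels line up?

Your gate probably includes real memory cells. On CITE-seq counts, IgD+ CD27− can admit a sizeable share that varies with disease. This may not hold everywhere, and fluorescence-sorted naïve cells usually look much cleaner, so check the alternatives too.

1. CD27-dim unswitched memory cells can slip through even when the brighter T cells look fine. Check TNFRSF13B and CD1c, and reset the threshold using B cells.
2. Activated naïve or atypical cells also fit the severity trend. They can be IgD+ CD27− yet cluster with memory. Look for ITGAX, TBX21, FCRL5 and low CD21, and label them separately.
3. Interferon or activation genes may be driving the assignments. If the cells retain TCL1A and IL4R, recluster without those programmes.

Start by comparing these markers across discordant, naïve and memory cells. If you have BCR sequences, unmutated V genes favour naïve origin, while more than a couple of mutations favours memory. If they're memory, label using RNA, protein and BCR together. Gating on CD20 low/mid, CD24 low/mid and CD21 mid may help, but loses cells and can leave the severity bias. Either way, report them separately per donor, as their expansion could be a finding.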